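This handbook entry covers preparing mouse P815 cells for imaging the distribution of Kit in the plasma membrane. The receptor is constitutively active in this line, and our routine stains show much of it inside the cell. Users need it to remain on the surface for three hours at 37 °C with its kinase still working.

The usual choice is a clathrin inhibitor alone, but Kit can then escape through rafts and be degraded within three hours.

1. Add 50 µM Pitstop 2 with 1 µg/mL filipin and keep both present throughout, so that both entrances stay closed.
2. Include vehicle and single-drug controls, because results elsewhere are inconsistent and rescue needs checking in our cells.
3. Stain for Kit to verify that it lies at the plasma membrane.
4. Confirm that the loading-normalised mature band, near 160 kDa, matches vehicle, because a stained rim can conceal receptor loss.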